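An error bar covers only what you allowed to vary. Take the rule that predicts a mammal's third molar from the other two. Measure length, and the tooth may exceed the prediction. Measure area, which brings in width, and the same tooth may fall short. Collecting more jaws just makes you surer of whichever answer you started with.

Now let's turn to proteins.

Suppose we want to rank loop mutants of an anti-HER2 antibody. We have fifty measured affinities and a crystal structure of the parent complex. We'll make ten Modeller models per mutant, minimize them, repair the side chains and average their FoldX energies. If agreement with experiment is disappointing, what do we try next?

Notice that one choice never varies, so no amount of repetition will display its effect. Choosing Modeller is like choosing length, and making more models is collecting more jaws. We could become very sure of an unfairly low opinion of FoldX.

What we've really tested is a builder plus a score. Rosetta structures can about double FoldX's correlation. That comes from one antibody, with no proven explanation, so try it before changing scores. Take both builders to twenty models per mutant, parent too, with the same template and minimization. Neither tooth measure is known to be better, but we have affinities to arbitrate. Bootstrap over mutants, pick the stronger pair, and confirm it on mutants you held back.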